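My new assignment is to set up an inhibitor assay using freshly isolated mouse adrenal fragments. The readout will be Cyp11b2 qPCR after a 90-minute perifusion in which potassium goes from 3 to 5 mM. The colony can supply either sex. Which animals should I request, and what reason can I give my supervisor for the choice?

I can't just take whichever mice are spare. This stimulus roughly doubles the transcript in female tissue and gives no detectable induction in male tissue. That observation is my reason, but its cause is unknown. Males might need signals lost on isolation, or a stronger or longer stimulus, though neither explanation is established.

I'll request females and start without inhibitors, comparing each mouse's stimulated adrenal with its opposite gland kept at 3 mM. Once 2^(−ΔΔCt) confirms induction, at around twofold, I'll begin testing compounds.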